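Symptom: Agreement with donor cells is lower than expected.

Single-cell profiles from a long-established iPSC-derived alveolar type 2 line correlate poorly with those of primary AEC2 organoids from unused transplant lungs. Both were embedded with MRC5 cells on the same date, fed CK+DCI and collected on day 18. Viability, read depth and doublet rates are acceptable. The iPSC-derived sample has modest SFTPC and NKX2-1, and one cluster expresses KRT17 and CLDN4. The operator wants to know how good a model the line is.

Diagnosis: This run probably underrates the line. Check the cluster for KRT5. Its absence fits the transitional state that MRC5 cells induce in some iPSC-derived AEC2s within seven days, while also depressing SFTPC. Eighteen days without passage favors further drift. Deleting the cluster is insufficient, because the remaining cells were exposed too.

Confirmation: Split the stock into wells with and without MRC5, then measure SFTPC and KRT17 a week later. This matters because support for the effect comes from a single combination of iPSC line, feeder and medium.

Correction: Repeat the benchmark with feeders in the primary wells only. Give those wells roughly 21 days, and plate the iPSC-derived cells by themselves for the final seven, shifting dates as needed to reach comparable confluence. Use CK+DCI for both and capture them together, adding uncultured AEC2s from the same donors. Collect live cells regardless of SFTPC reporter signal, using EPCAM to exclude fibroblasts. Recalculate Pearson correlations on about 3,000 variable genes, and list feeders and time in culture as remaining confounders.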